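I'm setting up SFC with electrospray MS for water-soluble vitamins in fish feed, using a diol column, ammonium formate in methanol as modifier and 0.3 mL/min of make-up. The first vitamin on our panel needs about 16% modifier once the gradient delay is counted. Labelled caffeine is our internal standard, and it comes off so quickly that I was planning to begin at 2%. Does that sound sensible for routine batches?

Try 12% instead, since your vitamins only begin eluting at 16%. With so much CO2 around the caffeine peak, a 2% start risks a pulsing spray, even with your make-up. You could see perfectly steady retention yet get erratic caffeine areas that spoil every vitamin result. Experience with this fix is limited, so run six spiked feed injections from each start and compare the repeatability of raw areas and ratios. Make sure the vitamins still separate. If caffeine lands in the solvent front, swap it for a labelled vitamin from your panel.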